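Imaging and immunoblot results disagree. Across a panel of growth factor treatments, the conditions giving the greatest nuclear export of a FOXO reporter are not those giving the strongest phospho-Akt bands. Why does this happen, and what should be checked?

Most often, the two assays are sampling different times and different parts of the response range. A blot gives a population average of Akt phosphorylation at one moment, whereas the reporter reflects the balance of kinase and phosphatase activity on a substrate. I would check these causes in order.

1. The timing may differ. EGF often activates Akt transiently, while insulin and IGF-1 tend to sustain it, so rankings change with time. Collect lysates at 0, 5, 15, 30, 60 and 120 minutes, matching density, medium and starvation to the imaging, and compare both peaks and areas under the curves.

2. Either readout may be saturated. Modest Akt activity can empty the nucleus, making rankings among strong stimuli meaningless. Titrate each ligand over a hundredfold range, confirm blot linearity with a lysate dilution series, and normalise to total Akt.

3. The phosphosite may not track activity. S473 alone is an imperfect guide, so add T308, pPRAS40 T246 and pFOXO1 T24/FOXO3 T32.

4. Other kinases may contribute. SGK shares FOXO sites with Akt, ERK can modify localisation, and JNK can favour nuclear retention. In starved MCF10A cells given EGF plus insulin, export can be partly independent of Akt for about the first hour, though your system may differ. Repeat the discordant treatments after an hour in 1 to 2 µM MK-2206, image for three hours, and rank them over a window where the drug blocks export. If export survives despite loss of pPRAS40, try SGK or MEK inhibition.

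5. The cells may be averaged differently. A strongly responding minority can produce a bright band with little median export. Inspect single-cell distributions, exclude very bright expressers, and check that ruffling or rounding isn't distorting the masks.

The quickest way to separate these is to take the two most discordant ligands through one matched time course, at two doses, with and without MK-2206. Include a vehicle addition and blot the reporter line itself.

If phospho-FOXO follows the imaging and MK-2206 abolishes export at the times you score, trust the reporter as a measure of Akt output to FOXO. If the mismatch remains, fix immediately after imaging and stain for pAkt to compare both signals in the same cells.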